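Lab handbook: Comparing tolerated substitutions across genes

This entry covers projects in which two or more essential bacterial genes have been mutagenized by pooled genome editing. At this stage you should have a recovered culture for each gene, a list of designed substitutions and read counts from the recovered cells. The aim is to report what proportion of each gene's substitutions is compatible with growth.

1. Expand overnight, then passage for about 15 generations, because defective variants can outlast recovery. Transfer roughly 1,000 edited cells per variant to limit chance losses.
2. Sequence generations 0, 5, 10 and 15 at comparable depth. Plot the fraction of edits below ten reads, because genes shed defective variants at different rates.
3. Extend growth if any curve still rises, since no duration is proven for every gene.
4. Divide substitutions present by substitutions designed at one endpoint where all curves have flattened. Earlier counts flatter the slowest-depleting gene.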